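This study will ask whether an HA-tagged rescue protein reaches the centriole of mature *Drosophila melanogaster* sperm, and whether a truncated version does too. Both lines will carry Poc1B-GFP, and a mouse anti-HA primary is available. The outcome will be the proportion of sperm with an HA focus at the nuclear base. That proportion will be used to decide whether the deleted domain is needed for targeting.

The customary first choice would be goat anti-mouse IgG, with overlap on Poc1B-GFP taken as confirmation. However, most fluorescent goat and donkey IgG secondaries label this region of mature fly sperm without a primary, and that signal partly overlaps the marker. Both constructs could then score as correctly targeted regardless of where they go.

Detection will therefore use an alpaca VHH anti-mouse secondary, which, like chicken IgY, avoids this background. Each staining run will include secondary-only and no-antibody slides, acquired with identical settings. Background will be scored in mature sperm, as spermatocyte and early spermatid centrioles can remain unlabeled when mature ones are affected. The anti-HA primary will be assessed separately against matched nonimmune mouse IgG.

Clean background does not establish how well the VHH detects a primary at this site, so a missing focus in the truncation line will be interpreted only if the full-length protein is detected. The domain's role will be decided from VHH-stained samples whose mature sperm controls are blank.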